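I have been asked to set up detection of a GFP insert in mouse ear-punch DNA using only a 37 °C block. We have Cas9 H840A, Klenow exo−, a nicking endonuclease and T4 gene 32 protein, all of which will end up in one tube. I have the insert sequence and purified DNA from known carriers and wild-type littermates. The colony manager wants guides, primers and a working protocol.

The decisive step is to give each primer a 3′ overhang, beyond the Cas9-opened region, whose own Tm exceeds 50 °C. Klenow apparently cannot remove the Cas9 at the other end, so first-round strands stop short of that protospacer. The second primer then has only its overhang to bind with, while gene 32 protein destabilizes the pairing. If I simply matched the flap and checked the overall Tm, I would count about 16 bases that have no partner, and might get only linear copying.

My order of work is as follows.

1. I will pick guides on opposite strands, 100–250 bp apart, with outward-facing PAMs.
2. Each primer will start with a 5′ nicking-site tail, followed by the complement of flap positions 16 to 1, where 1 is farthest from the PAM. A Tm of 40–56 °C is fine for this flap segment.
3. I will continue past position 1 until the added bases alone pass 50 °C by nearest-neighbor calculation, probably after 15–25 bases.
4. I will draw both first-round strands, ending each at the opposite protospacer's inner edge, and confirm that the other primer still clears the threshold.
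5. I will preincubate the DNA with guide-loaded Cas9 for 15 minutes, then amplify for 90 minutes with 50 nM of each primer. Because this is genomic DNA, gene 32 protein goes up from 2 µM to 8 µM.
6. I will run carrier, wild-type and no-Cas9 tubes, expecting specific product only from the first.
7. I will detect the amplicon's middle with capture and reporter peptide nucleic acid probes, since primer dimers increase at low input. Two gel bands about 20 bp apart can both be correct.

The blockage is an inference and the cutoff is empirical, so a change of enzyme or temperature would mean testing several overhang lengths.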